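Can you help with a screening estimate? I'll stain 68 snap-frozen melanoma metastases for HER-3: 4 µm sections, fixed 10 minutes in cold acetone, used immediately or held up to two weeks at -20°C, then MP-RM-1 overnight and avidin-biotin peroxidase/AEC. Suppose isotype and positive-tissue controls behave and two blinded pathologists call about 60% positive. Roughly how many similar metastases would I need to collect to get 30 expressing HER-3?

Your estimate depends on whether the 60% reflects real HER-3 staining, so I'd consider one source of false positives and one of false negatives. Melanin, endogenous peroxidase and endogenous biotin can all add colour to frozen melanoma sections. However, red AEC is distinguishable from brown pigment, and all three would also appear in your isotype controls. About seven of your roughly 41 positives would have to be false to bring the rate down to 50%, which is unlikely with clean controls.

Antigen could also fade in stored sections, but two weeks at -20°C is a short, ordinary hold for acetone-fixed material kept sealed and dry. Any loss would probably affect only a few borderline cases and would make your collection estimate slightly conservative.

Sampling uncertainty is larger than either effect. With 68 specimens, a 60% result is compatible with a true rate of roughly 48–72%, corresponding to about 42–63 metastases for an expected 30 positives.

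Plan on about 50 similar metastases, since 30 divided by 0.6 is 50. That gives only slightly better than even odds of reaching 30. Collecting 60 gives roughly a 95% chance if the rate really is 60%, and 65–70 also allows for uncertainty in that rate. If you can stain them as they arrive, budget for about 65 and stop at the thirtieth positive.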